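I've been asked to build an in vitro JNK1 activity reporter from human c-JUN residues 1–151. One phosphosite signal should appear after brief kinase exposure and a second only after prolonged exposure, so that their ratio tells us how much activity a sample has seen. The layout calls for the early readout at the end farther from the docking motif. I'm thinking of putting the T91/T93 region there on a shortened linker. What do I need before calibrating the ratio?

The calibration is meaningless unless my early site really is early. Shortening the linker is a poor bet, because T91 and T93 stay slow in purified c-JUN when the docking motif comes closer. Local sequence matters more than distance, and S63 and S73 keep their lead even from the far position.

So I'll exchange the two segments, flanks included, and use the relocated serines as the early readout. I should expect S63 to slow a little. Both readouts must remain after the motif, as sites ahead of it are strongly suppressed.

Other labs don't all get the same answer on sequence versus position, so I need my own evidence. I'll sample JNK1 reactions on the original and the rearranged protein over time at 20 °C, using phosphosite antibodies validated on both. Use in cells would need separate testing.

If the serines still lead, I'll calibrate the rearranged reporter. If the nearer pair leads in both proteins, I'll adjust spacing first, and if the signals bunch together, I'll adjust both spacing and segments.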